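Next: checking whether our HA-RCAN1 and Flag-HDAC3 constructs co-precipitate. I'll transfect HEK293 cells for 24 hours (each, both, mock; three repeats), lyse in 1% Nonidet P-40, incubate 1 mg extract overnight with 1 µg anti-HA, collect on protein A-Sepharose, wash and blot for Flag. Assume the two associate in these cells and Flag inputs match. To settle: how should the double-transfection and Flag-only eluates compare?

Let's follow a Flag-HDAC3 molecule. Over 24 hours it accumulates and, in doubly transfected cells, meets and binds HA-RCAN1. Could crowding from overexpression be driving that encounter? It could, and that would matter for a claim about endogenous proteins. But we are asking about these constructs in these cells, where association is given, so our prediction is unaffected.

Now we lyse. Within minutes our molecule is diluted into mild detergent, still folded, and it waits overnight. It may release its partner and rebind, and during the washes any release is effectively permanent. To lose the signal, nearly all complexes would have to fall apart. With cold buffer, protease inhibitors, brisk washes and 1 mg of extract containing abundant partners, we should keep plenty. In the Flag-only tube, our molecule has no HA bait to hold it, so it washes away apart from slight sticking.

Finally, we elute it and it runs at about 50 kDa, beside the anti-HA heavy chain. A secondary antibody recognising that chain could put a band in every lane, including mock. We avoid that with directly conjugated anti-Flag or a light-chain-specific secondary, and our mock and HA-only lanes will confirm it.

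So we expect a clear Flag-HDAC3 band near 50 kDa in the double-transfection eluate and little or none in the Flag-only eluate, across all three repeats. With matched inputs, that difference shows that the tagged proteins co-precipitate, though it doesn't establish direct contact.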